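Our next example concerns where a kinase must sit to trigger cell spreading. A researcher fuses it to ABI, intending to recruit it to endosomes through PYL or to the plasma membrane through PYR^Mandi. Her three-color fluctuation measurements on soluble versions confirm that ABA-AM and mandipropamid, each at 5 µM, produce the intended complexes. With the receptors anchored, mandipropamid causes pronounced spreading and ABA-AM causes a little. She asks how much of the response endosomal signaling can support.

She cannot yet credit endosomes with any of it. Engineering a receptor for a new ligand may leave some of its original response, and micromolar ABA-AM can bring a little ABI to PYR^Mandi even with PYL available. A small membrane pool of kinase might explain the modest spreading. The mandipropamid result is safer, since that compound produces no detectable PYL binding.

Have her reopen the fluctuation data and examine PYR^Mandi with ABI under ABA-AM. In cells with channels balanced within threefold, does the cross-correlation yield a meaningful diffusion fit? If so, she should quantify it: divide its amplitude by the smaller autocorrelation amplitude, subtract the unlinked control, and scale to tandem fusions from the same session.

Next she needs a descending ABA-AM series. About 200 nM should preserve PYL recruitment while holding off-target binding below a tenth or so. This is a starting estimate from one cell line, and even slight recruitment may matter for a kinase. She should check colocalization at both sites, then repeat the spreading assay, including cells lacking PYR^Mandi.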